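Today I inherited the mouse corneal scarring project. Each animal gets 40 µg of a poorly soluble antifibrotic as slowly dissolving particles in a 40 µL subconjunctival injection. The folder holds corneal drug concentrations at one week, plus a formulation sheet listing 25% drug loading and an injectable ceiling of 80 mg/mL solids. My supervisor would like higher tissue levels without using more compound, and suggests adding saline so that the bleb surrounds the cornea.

I think we should remove saline instead. Spreading the particles adds absorbing surface, yet may also feed more drug into conjunctival lymphatics and capillaries. A tight deposit could give severalfold higher levels at one week, in cornea as well as retina. Dividing 40 µg by (0.25 × 80 µg/µL) gives a floor of 2 µL. I'll verify that I can deliver this reliably, place it anteriorly, and test it against 40 µL with the same solids. There is little evidence to go on, so our own corneal measurements must settle it.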